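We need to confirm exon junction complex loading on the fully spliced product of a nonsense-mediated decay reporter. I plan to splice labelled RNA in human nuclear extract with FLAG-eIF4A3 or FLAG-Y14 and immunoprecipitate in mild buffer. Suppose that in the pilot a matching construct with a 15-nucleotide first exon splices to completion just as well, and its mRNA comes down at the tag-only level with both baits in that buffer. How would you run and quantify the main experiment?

I would run it in the mild buffer you propose. Harsher conditions are needed when eIF4A3 recovers RNA that has no deposition site, as it does with intermediates stalled before exon ligation. There, 1% Empigen BB in binding and washes separates deposited complexes from looser association. In the pilot you describe, the short-exon RNA reaches the same stage as the reporter, lacks the site 20–24 nucleotides upstream of the junction, and gives only background. There is no site-independent signal for a detergent to remove.

1. Prepare the labelled reporter and its short-exon partner in parallel, so that the control accompanies the final data.

2. Splice each for two hours in nuclear extract supplemented with extract containing FLAG-eIF4A3, FLAG-Y14 or the tag alone. The baits have to be in the reaction while it runs, because neither picks up spliced mRNA when added later on ice.

3. Reserve an input sample equal to 12% of the amount going into each pulldown.

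4. Bind to anti-FLAG beads and wash in your usual buffer. A suitable recipe is 20 mM HEPES-KOH pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% sodium deoxycholate. There is no need for UV crosslinking.

5. Extract the RNA and load each complete pulldown next to its input on a denaturing gel.

6. Quantify the fully spliced mRNA band in every lane, keeping it separate from precursor and intermediates. It is the species you care about and the one your control speaks for.

7. Work out recovery as (pulldown − tag-only background) ÷ input signal × 0.12. This gives the fraction of spliced RNA retrieved and allows for variation in splicing between reactions.

If both baits recover the reporter mRNA clearly above the tag-only and short-exon levels, conclude that it is loaded with an exon junction complex. Go ahead with mild buffer.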